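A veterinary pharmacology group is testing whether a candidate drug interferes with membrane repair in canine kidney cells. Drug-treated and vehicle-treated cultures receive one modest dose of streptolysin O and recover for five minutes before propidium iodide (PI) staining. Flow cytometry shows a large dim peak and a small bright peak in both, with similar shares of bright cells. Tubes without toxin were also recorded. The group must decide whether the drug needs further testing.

**1. Why do similar bright fractions fail to clear the drug?**

Cells that reseal incompletely may admit just enough PI to slide the dim peak to the right or form a shoulder. A gate between the peaks groups them with fully repaired cells. Slow cells may also catch up during five minutes after a modest injury.

**2. How should the comparison be made?**

Gate at the 99th percentile of live no-toxin cells, checking drug and vehicle baselines separately. Hold that gate through a toxin dose series, allowing one to two minutes of repair at 37 °C with calcium before chilling and staining. Calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), using the percentages above the gate with toxin (P) and without it (P₀). Concentrate on doses where vehicle-treated cells just begin to fail.

**3. What would make a difference believable?**

Both cultures should be equally permeabilized without calcium, since the drug might alter wounding itself. The approach rests on limited fibroblast work and findings differ among labs, so verify the result by imaging attached kidney cells.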